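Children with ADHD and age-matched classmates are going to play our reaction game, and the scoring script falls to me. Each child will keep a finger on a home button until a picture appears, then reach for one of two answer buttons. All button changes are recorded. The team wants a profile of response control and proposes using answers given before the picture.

Early answers would miss a child who lifts off and settles back without answering. Rats with heavy prenatal ethanol exposure show extra withdrawals and returns, without clearly more early choices, when leaving only pauses the wait. For children, that is simply a reason to check.

I'll count pre-picture lifts and returns with no answer press, per trial, and clean both measures by the same rules. Since fidgeting could produce them, I'll label them hold breaks. I'll preregister and report them as a main outcome alongside early answers.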